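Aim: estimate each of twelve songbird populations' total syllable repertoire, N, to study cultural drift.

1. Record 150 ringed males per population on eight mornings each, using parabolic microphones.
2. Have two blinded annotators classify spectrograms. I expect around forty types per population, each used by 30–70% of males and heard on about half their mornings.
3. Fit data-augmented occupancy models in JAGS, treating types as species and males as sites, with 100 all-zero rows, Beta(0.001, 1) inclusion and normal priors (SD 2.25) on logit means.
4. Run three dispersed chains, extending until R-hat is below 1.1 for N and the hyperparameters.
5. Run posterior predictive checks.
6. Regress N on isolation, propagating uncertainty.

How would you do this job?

Consider what a syllable type would have to do to escape this survey. A male who uses it on half his mornings has about a 1 in 256 chance of never being recorded singing it. Even a type used by only 30% of males would have to be missed across all 150 birds, a probability of roughly 0.7 to the power 150, or about one in 10²³. Song sharing among neighbours weakens independence, but hardly enough to matter. Every type like those expected should be recorded.

Now follow an all-zero row through the sampler. To count towards N, it must represent a real type that went unheard in 1,200 recordings. Its occupancy and detection come from distributions fitted to common, readily heard types, so it will almost never be switched on. After burn-in, all three chains will probably sit at the observed count. That is the correct posterior, but R-hat divides by within-chain variance, which is then zero. The diagnostic becomes undefined, or erratic if one chain makes a rare excursion, and step 4 could keep extending a sound run indefinitely.

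The other choices look harmless. One hundred extra rows leave ample room. The inclusion prior favours small values, but forty observed types keep that parameter well away from zero, and the logit priors are reasonably broad. Very rare types could be missed, although the stated frequencies do not suggest them. Negligible uncertainty in N also causes no difficulty for the regression.

I would follow the plan with one change to the stopping rule: apply R-hat to the hyperparameters, and to N only where it varies appreciably, accepting an N fixed at the observed count when the empty rows have negligible conditional inclusion probabilities. If the expected frequencies hold, I am very confident that the original rule risks mistaking a complete inventory for failed convergence.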